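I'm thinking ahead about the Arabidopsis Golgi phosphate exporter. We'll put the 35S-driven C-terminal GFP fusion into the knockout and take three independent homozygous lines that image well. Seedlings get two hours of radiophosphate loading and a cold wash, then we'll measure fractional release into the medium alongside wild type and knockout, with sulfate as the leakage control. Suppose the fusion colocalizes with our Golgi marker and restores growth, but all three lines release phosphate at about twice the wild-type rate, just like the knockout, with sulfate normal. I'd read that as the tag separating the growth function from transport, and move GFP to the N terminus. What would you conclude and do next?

Your labelled phosphate enters the cytosol, and some travels into the Golgi in nucleotide sugars, where glycosylation and nucleotide breakdown liberate it. An exporter returning it to the cytosol keeps it in the cell. Without that exporter, it can ride secretory vesicles to the medium, which would explain the knockout's high release.

Now put in a working fusion driven by 35S. Phosphate returns to the cytosol and the Golgi recovers, but excess transporter may also escape along the secretory pathway to the plasma membrane. There it could give the much larger cytosolic pool a route outward. Your counter cannot distinguish phosphate lost that way from phosphate secreted by the knockout, so the same doubled rate could come from either absent transport or active transport in the wrong place.

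Colocalization doesn't exclude this, since a little protein spread over the cell surface is easily missed beside bright Golgi stacks. Three independent lines make an insertion accident unlikely, but they share the promoter, and choosing ones that image well may favour high expression. Normal sulfate argues against general leakiness while leaving a phosphate-selective route open. The cold wash limits carryover from cell walls, and fractional release accounts for differences in total loading, but neither identifies the exit.

Restored growth, meanwhile, is most simply explained by a fusion that transports. A partly impaired protein could rescue growth without correcting release, so your reading remains possible, but this result would not establish a separate growth function. Moving GFP under the same promoter would retain the expression problem and might disturb targeting as well.

I would keep the C-terminal fusion and put it under the native promoter in the knockout, starting now, choosing lines by near-native expression. Repeat the same release assay with an untagged version at matched expression alongside. If both restore wild-type release, the tag is acceptable and overexpression was the likely cause. If neither does, the tag is not the explanation. Move GFP only if the untagged version corrects release and the fusion does not.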